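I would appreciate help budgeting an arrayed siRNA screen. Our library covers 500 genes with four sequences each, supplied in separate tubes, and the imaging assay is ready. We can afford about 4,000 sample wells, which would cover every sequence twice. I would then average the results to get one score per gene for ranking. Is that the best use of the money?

First combine each gene's four siRNAs in equal shares, keeping the total concentration you would use for one. Such pools can rank genes as reproducibly as averaged singles, using a quarter of the wells. Screen them twice independently and rank the mean plate-normalized scores. Your layout would exhaust the budget on the original sequences, whose biases survive repetition. This one leaves 3,000 wells for different sequences, strongest candidates first. Some labs find singles better, so check on a subset which format correlates better with an independent library.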